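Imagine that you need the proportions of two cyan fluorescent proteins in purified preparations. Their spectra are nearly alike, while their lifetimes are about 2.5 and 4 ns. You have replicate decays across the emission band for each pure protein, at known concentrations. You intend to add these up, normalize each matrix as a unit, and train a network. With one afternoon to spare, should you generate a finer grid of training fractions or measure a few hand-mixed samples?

Spend the afternoon at the bench. A finer grid gives you more sums of the same references, and no number of sums reveals how real samples depart from them. A network normalized your way can ace its synthetic test and then barely register a minor component. Why? Probably the brightness pattern across wavelengths leads it astray.

So prepare a second kind of input. Correct the background, divide the references by concentration, and sum them in steps of 0.1. Now throw out the dim channels and bring each surviving decay to a height of 1. Do exactly that to your real samples too.

We know this works for elastin-rich aqueous mixtures with flavins on one spectrometer. Your proteins may or may not have the problem, which is why you mix three to five samples, with each protein taking a turn as the minor component. Try both normalizations, with and without dim channels, and confirm the best on a fresh sample. Unless whole-matrix scaling gets your working range right, go with the trimmed, individually scaled decays.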